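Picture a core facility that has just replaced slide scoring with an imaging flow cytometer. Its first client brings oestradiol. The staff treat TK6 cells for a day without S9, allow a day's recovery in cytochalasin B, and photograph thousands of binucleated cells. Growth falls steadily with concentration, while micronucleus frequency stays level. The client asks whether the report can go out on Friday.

I would hold that report. A cytometer can only count micronuclei that have formed, and a day of oestradiol may produce no excess, even at toxic concentrations. Recovery doesn't replace the second day of treatment. Perhaps delayed cells must reach mitosis with the compound still present, although that is unproven.

So, seed at 100,000 cells per millilitre and dose the next day. Run three exposures together, lasting 4, 23 and, most importantly, 48 hours, each with time-matched controls. The shortest stays because some chemicals respond best to a brief, high dose.

After each exposure, wash the cells, and only then add cytochalasin B at 4.5 µg/mL for 23 hours. Your harvests fall at 27, 46 and 71 hours after dosing. Watch those late controls. Keep everything below a million cells per millilitre, and write down each dilution.

For toxicity, count parallel cultures without cytochalasin B. Doublings are log2 of final count over initial count, corrected for dilution. Divide treated doublings by control doublings and multiply by 100. Aim for about 50% at each arm's top concentration. With oestradiol, begin with close steps up to roughly 75 µM in both longer arms. Other chemicals may need over tenfold less as treatment lengthens.

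Now look for a significant, concentration-related rise beyond your historical control limits at acceptable toxicity, ideally in three independent experiments. A rise at 48 hours alone counts, and you state that duration. To report negative without activation, you need three valid, negative arms. Even then, check cell cycle distribution or p21 at the end of exposure. Strong arrest casts doubt on your timing without proving genotoxicity.

Finally, the evidence here is narrow. Forty-eight hours may not be optimal, and for other compounds it is a precaution. It exceeds the standard 1.5 to 2 cell cycles, so justify it to regulators, and skip it if a shorter treatment is clearly positive.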